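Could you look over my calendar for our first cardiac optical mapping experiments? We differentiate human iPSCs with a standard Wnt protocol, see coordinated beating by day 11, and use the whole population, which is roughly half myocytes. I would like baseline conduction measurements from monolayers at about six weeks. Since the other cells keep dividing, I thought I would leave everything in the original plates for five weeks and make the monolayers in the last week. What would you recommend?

Make the monolayers on day 15 and let them reach six weeks in the dishes you will image. Days 12-18 are all reasonable, provided you use the same day throughout. Your concern about overgrowth is understandable, but mixed cultures dissociated beyond about day 20 often settle into weakly linked clumps. Your baseline would then include slow conduction, dropped beats and wave breaks caused by handling.

Use TrypLE for about 5 minutes at 37°C, then seed onto Matrigel in RPMI/B27 containing 10 µM Y-27632. Do not lift the cells again. Even for an earlier recording, allow at least 10 days, because conduction needs about a week to return.

On day 42, confirm that every stimulus gives a continuous wavefront at 60 and 100 bpm. Compare velocity and maximum capture rate with wells of the same age that you never dissociated.

Few lines have been examined, so treat day 20 as approximate. You can locate the limit in yours by replating on days 14, 18 and 24, then mapping all three on day 42.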